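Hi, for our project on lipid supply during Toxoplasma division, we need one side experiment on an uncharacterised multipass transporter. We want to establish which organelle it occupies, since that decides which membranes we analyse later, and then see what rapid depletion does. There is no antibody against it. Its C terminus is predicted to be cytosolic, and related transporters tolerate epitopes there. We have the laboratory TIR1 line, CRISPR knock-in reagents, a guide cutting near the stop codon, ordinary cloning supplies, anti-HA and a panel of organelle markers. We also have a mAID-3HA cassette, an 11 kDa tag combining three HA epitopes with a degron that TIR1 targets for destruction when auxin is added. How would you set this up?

The economical design is a single endogenous mAID-3HA knock-in in the TIR1 line, used for both localisation and depletion. The question is whether that line can be trusted for both jobs.

Degron access is one possible failure, since TIR1 cannot reach a tag inside an organelle. The predicted cytosolic C terminus argues against this, and a failure would be obvious in the depletion time course. Weak expression could defeat staining, but that too would announce itself. Neither warrants a design change.

Altered trafficking is harder to dismiss. Related transporters tolerate epitopes, but that does not establish tolerance of an 11 kDa addition containing a degron. Cytosolic tails often govern membrane protein sorting, and the larger tag could hold this protein in the ER or divert it along the secretory route. The resulting signal could overlap cleanly with a marker and vanish with auxin, so every routine check would pass. Normal growth would not settle the matter, because the transporter might be dispensable or a small, correctly delivered fraction might suffice. With no antibody to the native protein, nothing would expose the error before the wrong membranes were analysed.

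Mislocalisation is only a risk, and probably the less likely outcome, but it is costly and cheap to test. The 3HA portion can be subcloned from the existing cassette and inserted with the same guide, homology arms and downstream sequence. Agreement between the two tags would not prove native localisation, although it would largely clear the degron.

The plan is therefore to build 3HA-only and mAID-3HA knock-ins in parallel in the TIR1 background. Assign the organelle from the 3HA-only line using the marker panel, and compare the degron line without auxin at matching division stages. If the patterns agree, follow HA loss after auxin and score division against vehicle and auxin-treated parental parasites. If they differ, let the 3HA line guide membrane selection, and reposition the degron before interpreting depletion.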